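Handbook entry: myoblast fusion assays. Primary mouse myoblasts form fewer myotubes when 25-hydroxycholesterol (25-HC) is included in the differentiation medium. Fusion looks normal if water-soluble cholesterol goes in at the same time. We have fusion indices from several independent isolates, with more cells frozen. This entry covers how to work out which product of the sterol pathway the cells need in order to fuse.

First establish whether the rescued myoblasts are still inhibited. Textbook feedback says that extra cholesterol should deepen the repression of SREBP-2 targets by 25-HC, yet it can bring their expression back. Normal fusion would then say little about which product was missing.

1. Split each isolate into vehicle, 25-HC, cholesterol and combined treatments. Score fusion and run qPCR for Ldlr, Hmgcs1, Fdft1 and Dhcr7 in all four. The combined wells matter most, because the conclusion rests on their state.

2. Calculate ΔCt as target Ct minus reference Ct. Divide each 2^(−ΔCt) by the same isolate's vehicle value to remove baseline differences.

3. Read expression alongside fusion. If fusion returns while the genes stay repressed, cholesterol probably bypassed the block. If both return, cholesterol supply, renewed synthesis and neutralisation of 25-HC all fit. Report only that cholesterol counteracted 25-HC and that fusion tracked pathway expression.

4. Titrate atorvastatin around 5 µM, with and without 250 µM mevalonate, while watching viability. A defect that mevalonate reverses gives independent support for a pathway requirement. Mevalonate may fail against 25-HC, which also represses later enzymes.

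5. Ask whether prenyltransferase inhibitors copy the statin, and whether farnesyl pyrophosphate, geranylgeranyl pyrophosphate or calcitriol reverses it. Side branches need their own tests because an ambiguous rescue cannot exclude them.

6. Assay cellular cholesterol before describing the cells as depleted. An unchanged total can still hide changes in individual membranes. Delipidated serum helps to test whether outside lipid contributes.

7. Reserve claims about flux for isotope tracing, since RNA levels are not synthesis rates. Treat any fusion regulator that recovers in parallel as a candidate mediator only.

The transcript rebound is known from activated human T cells and remains unexplained. Myoblasts may differ, so repeat steps 1 to 3 for each formulation and culture length.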